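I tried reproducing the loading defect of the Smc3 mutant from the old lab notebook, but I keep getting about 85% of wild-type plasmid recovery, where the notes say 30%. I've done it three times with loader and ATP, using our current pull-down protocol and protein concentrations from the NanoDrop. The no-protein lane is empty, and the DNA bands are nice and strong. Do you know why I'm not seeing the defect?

My best guess is that your assay is saturated, so the mutant has time to catch up with wild type. Strong bands fit that, and the notebook may have used less protein or a shorter incubation. Run both proteins for 2, 5, 15 and 60 minutes, at your usual concentration and a quarter of it, and compare them where wild type is still rising. Include input dilutions on the gel, because an overexposed image also compresses differences.

The next possibility is that the current washes leave DNA that is bound but not topologically loaded. Your empty no-protein lane only shows that DNA doesn't stick to the beads. Add no-ATP, no-loader and linear DNA reactions to the same experiment, all of which should be well below the complete reaction. If they aren't, wash with 500 to 750 mM NaCl and check that cutting the plasmid releases it.

Third, you may be comparing unequal amounts of active protein. The NanoDrop counts nucleic acid and contaminants too, so you could be adding less wild type than you think. An A260/A280 much above 0.7 is a warning. Run both preps on one Coomassie gel with BSA standards and match them by intact kleisin. Compare their loader-stimulated ATPase rates with earlier values as well, since a tired wild-type prep makes a mutant look good.

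Before setting up, put the old protocol beside yours and compare salt, time, temperature and loader ratio. Excess loader or lower reaction salt can mask a mutant's weaker binding, so include one pair under the exact notebook conditions, with the original aliquots if any survive.

If you still get 85% early in the time course with matched proteins and clean controls, sequence the construct behind your prep and look for the original gel to see how many experiments supported that 30%. Should a fresh, verified prep agree with your result, I'd trust your number and conclude that the defect is mild under these conditions.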